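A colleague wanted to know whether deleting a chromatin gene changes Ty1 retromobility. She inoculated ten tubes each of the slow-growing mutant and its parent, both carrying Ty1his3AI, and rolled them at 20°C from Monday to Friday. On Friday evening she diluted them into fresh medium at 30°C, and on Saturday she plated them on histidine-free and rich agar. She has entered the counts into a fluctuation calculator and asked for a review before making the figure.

The comparison needs repeating with an earlier harvest and no overnight step. Her schedule treats the His+ fraction as a running total of events. Insertions are heritable, but the share of cells carrying them can fall.

By Friday the parent had probably reached early stationary phase, where apparent rates can be around six times lower than in mid-exponential growth. The mutant may still have been dividing, which alone could make it look more active. The night at 30°C suppressed new events, but His+ cells lose ground with each doubling during such regrowth, and the strains may not have lost equally. A fitness cost of Ty1 activity is the likely cause, although that is unproven.

The repeat should run as follows.

1. Record growth curves at 20°C and choose a density at which both strains are clearly exponential, such as 10⁷ cells/mL.
2. Grow starters at 30°C, inoculate independent cultures at about 5,000 cells/mL, and move them to 20°C.
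3. Schedule each strain using time = lag + g × doubling time, where g = log2(final viable density / initial viable density). Eleven doublings will take the parent about two days and the mutant longer.
4. Harvest when the measured density reaches the target, and plate on both media at once. If more His+ colonies are needed, grow larger volumes.
5. Divide His+ counts by viable counts, correcting for dilution, and confirm that the strains completed similar doublings.
6. Present the calculator's estimates as apparent rates, with phase and doublings, since it assumes equal fitness.
7. Repeat at a second harvest density. Also regrow spare samples at 30°C, measuring frequency before (f0) and after (f1). Compare retention per doubling, w = (f1/f0)^(1/g), taking g from colony counts across that regrowth. Unequal retention could imitate a mobility phenotype.

Multiplying her existing rates by six would not rescue them, because the bias can vary with strain and condition.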